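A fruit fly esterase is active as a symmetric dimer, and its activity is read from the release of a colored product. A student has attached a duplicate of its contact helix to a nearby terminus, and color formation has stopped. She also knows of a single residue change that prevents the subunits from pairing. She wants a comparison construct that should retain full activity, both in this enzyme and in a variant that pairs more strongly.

A tethered helix at effective concentration C, with untethered dissociation constant K, gives a bound-to-open ratio of C/K. The open fraction is therefore 1/(1 + C/K). Because C can be millimolar and the receiving surface is intact, the residue change may leave K far below C and the enzyme blocked. Stronger pairing may lower K further.

She should therefore scramble the helix, displacing its contact residues while retaining composition and linker. Precedent is sparse, so she must confirm that each variant's scrambled fusion matches its unfused counterpart under identical assay conditions.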